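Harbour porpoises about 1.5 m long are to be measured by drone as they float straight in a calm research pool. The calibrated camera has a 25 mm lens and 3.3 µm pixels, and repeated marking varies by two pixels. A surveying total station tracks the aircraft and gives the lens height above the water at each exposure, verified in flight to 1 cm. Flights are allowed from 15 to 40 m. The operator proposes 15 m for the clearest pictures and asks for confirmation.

Each pixel covers pH/f metres of water, where p is pixel pitch, H is height and f is focal length. A marking error of k pixels on a body of length L therefore gives a relative error of kpH/(fL). A height error s adds a relative error of s/H. Their variances add, and the sum is smallest at H = √(Lfs/(kp)).

Low flight becomes costly when height comes from an onboard laser over water, where tilt and spurious returns can raise s to several tenths of a metre. These heights come from a total station, and the centimetre figure has been verified in flight. It can be used as it stands.

Substituting gives √(1.5 × 0.025 × 0.01 / (2 × 0.0000033)), or about 8 m, which is below the permitted range. At 15 m, height contributes only 0.07% and marking about 0.26%. At 40 m, marking alone contributes 0.7%. Climbing would do nothing to reduce variation in posture.

The operator's choice is right. Fly at 15 m and multiply each pixel count by pH/f as usual.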